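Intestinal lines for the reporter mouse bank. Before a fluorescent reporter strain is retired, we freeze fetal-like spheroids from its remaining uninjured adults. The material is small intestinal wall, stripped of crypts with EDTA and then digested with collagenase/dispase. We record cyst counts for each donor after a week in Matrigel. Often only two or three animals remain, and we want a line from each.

Cells from this digest form spheroids far more reliably if they attach to a gel surface before being covered. Direct embedding leaves most donors without a line.

1. Set 150–200 µL Matrigel in each well of a 24-well plate at 37°C, to provide a firm surface.
2. Suspend the washed pellet in liquid EGF/Noggin/R-spondin (ENR) medium and add 250 µL per well. Gel would hold the cells away from that surface, even with a coating beneath.
3. Incubate for one hour at 37°C in 5% CO2. This attachment period is the decisive step.
4. Draw off the liquid gently to spare attached cells, then enclose them under 100–150 µL Matrigel.
5. Once it sets, add 500 µL ENR with 10 µM Y-27632. The inhibitor cannot replace attachment.
6. Feed with growth-factor-free basal medium from 48 hours, because spheroids left in ENR darken and shrink.
7. Passage expanded, clear cysts into ordinary domes, since only the first seeding needs layers.

Support is limited to one laboratory, so practise on a plentiful strain, with domes alongside.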